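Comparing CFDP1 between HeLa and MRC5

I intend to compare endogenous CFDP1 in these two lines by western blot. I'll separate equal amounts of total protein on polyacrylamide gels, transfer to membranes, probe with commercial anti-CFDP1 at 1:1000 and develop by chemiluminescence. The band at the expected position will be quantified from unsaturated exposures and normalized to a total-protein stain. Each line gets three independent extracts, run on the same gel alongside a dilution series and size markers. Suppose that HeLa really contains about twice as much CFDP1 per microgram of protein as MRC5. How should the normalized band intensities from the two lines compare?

A quantitative western relies on the protein being extracted equally, identified correctly and detected in proportion to its amount, so I'll check whether CFDP1 in these lines breaks any of those assumptions.

My first thought is antibody specificity. A cross-reacting protein matters only if it overlaps the band being measured. If it contributed equally in both lines, with a signal as strong as the true MRC5 band, a twofold difference would shrink to 1.5-fold. That needs a substantial contaminant at just the right position, and nothing here suggests one. Bands elsewhere don't enter the calculation, and both lines are human, so the epitope should be the same.

Then I consider migration. CFDP1 is acidic and largely disordered, so it binds SDS atypically and runs above its calculated mass of about 33 kDa, at roughly 45–50 kDa. That affects where I look, but it applies equally to both lines. A knockdown lane would confirm the assignment if the pattern were ambiguous.

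Finally, CFDP1 associates with chromatin, so a mild lysis could leave some in the pellet. Recovery would have to differ markedly between the lines to distort the ratio, and ordinary whole-cell SDS lysis makes that unlikely. The total-protein stain matches the per-microgram basis of the question, while the dilution series checks linearity.

I expect the normalized HeLa band to be about twice as intense as the MRC5 band, provided both fall within the linear part of the dilution series.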